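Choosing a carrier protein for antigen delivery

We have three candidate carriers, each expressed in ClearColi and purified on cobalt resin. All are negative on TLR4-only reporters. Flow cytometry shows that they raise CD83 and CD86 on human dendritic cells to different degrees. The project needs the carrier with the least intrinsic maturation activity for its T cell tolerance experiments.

1. Postpone the ranking, because it may reflect contamination. TLR4-only cells miss other bacterial stimulants, probably lipoproteins here.
2. Dialyze each carrier into phosphate-buffered 150 mM NaCl, pH 7.4, and adjust to 1 mg/ml. Reserve some untreated for comparison.
3. Use polymyxin B resin, which can sharply reduce this activity. Wash 200 µl per milligram twice with endotoxin-free PBS, then rotate with protein for 8 hours at room temperature. Pilot each carrier, since these conditions have little validation.
4. Remove beads, sterile-filter, requantify and freeze aliquots. Requantifying keeps protein loss from resembling cleanup.
5. Titrate treated and untreated material at equal concentrations for 24 hours on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, because reporters with little CD14 may underreport the contaminants. Include buffer, ultrapure LPS and synthetic lipopeptide controls.
6. Require buffer-level signal at the working dose. Otherwise, try fresh resin or mammalian expression, since removal can be incomplete.
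7. Repeat the dendritic cell assay beside an identically processed empty-vector preparation to expose host background, and then choose the carrier.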